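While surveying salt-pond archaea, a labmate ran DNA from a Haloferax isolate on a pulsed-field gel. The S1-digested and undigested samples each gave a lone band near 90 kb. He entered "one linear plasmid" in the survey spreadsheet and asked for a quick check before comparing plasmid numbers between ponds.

The entry should say "at least one, possibly linear." A similarly sized circle could sit in the untreated well, then merge with the visible band after S1. Sequence the isolate, design replicon-specific probes, and blot both lanes, including the wells. A hidden, retained circle's signal shifts from well to band with treatment. Because some circles band untreated, also cut each plasmid once, far from its putative ends. One full-length fragment indicates a circle, while two shorter fragments indicate a linear plasmid, though one probe may detect only one of them.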